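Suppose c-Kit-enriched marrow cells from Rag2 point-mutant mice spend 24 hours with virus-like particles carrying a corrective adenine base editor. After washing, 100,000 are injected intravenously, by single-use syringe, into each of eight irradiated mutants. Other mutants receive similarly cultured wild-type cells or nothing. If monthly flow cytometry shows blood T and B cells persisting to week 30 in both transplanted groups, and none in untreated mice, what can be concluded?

Let's ask where those lymphocytes could come from. Mature T and B cells need working Rag2 to assemble their antigen receptors, and the untreated mutants show that the mutation does not leak detectably. Irradiation and transplantation of uncorrected mutant cells would not supply the missing enzyme, so sustained production of both lineages points to cells with a functional allele.

Could those be stray wild-type cells? Selection for competent lymphoid progenitors is strong in these hosts, so a small contaminant could be amplified. But we would need enough durable progenitors to reach the edited group and reconstitute mouse after mouse. Long-term stem cells are a small minority of c-Kit-enriched marrow, so this takes appreciable carryover or an outright mix-up. Single-use syringes remove the obvious route, and nothing described suggests another. Correction by an editor designed for this mutation is much more likely, and sequencing sorted blood cells would provide routine confirmation.

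We should also ask how much persistence tells us. Lymphocytes can live for months and expand in an empty host, so their presence does not measure the fraction of stem cells corrected. Still, thirty weeks is well beyond the usual productive life of short-term progenitors, and sustained B cells alongside T cells fit engraftment of corrected long-lived cells. Finding the edit in granulocytes, which turn over quickly, or in secondary recipients would be needed to establish stem cell correction firmly.

We can conclude that the 24-hour treatment restored Rag2 function in enough transplantable cells to give durable T and B cell reconstitution, as wild-type grafts do. Correction of long-term repopulating cells is the likeliest basis. The result does not by itself establish high editing efficiency or normal immune responses, but the rescue can reasonably be credited to editing.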